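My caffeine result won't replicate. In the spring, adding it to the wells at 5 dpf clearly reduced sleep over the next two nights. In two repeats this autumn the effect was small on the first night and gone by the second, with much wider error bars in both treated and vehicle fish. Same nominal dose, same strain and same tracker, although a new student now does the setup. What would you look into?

My first suspect is the setup, because noisier vehicle fish can't be explained by weak caffeine alone. I'd check these in order.

1. Handling or volumes may have changed. Watch the student load a plate, looking for rough transfers, uneven filling, larvae without swim bladders and a different dosing time. Standardize these, and match the spring routine for topping up, since replacing medium removes drug.

2. The delivered dose may be lower. Check the calculation, the carryover with each larva, and whether a chilled stock has precipitated. Make fresh, fully dissolved caffeine and add it to a known volume.

3. The room may have changed with the season. Heating increases evaporation and temperature swings, so log temperature at the plate, check well volumes before each top-up, and look for light at night. Salts concentrate as wells dry and are abruptly diluted at each refill, which may weaken behavior in both groups. Sealing with optical film avoids this in undosed runs, but you need access to the wells, so keep them open and replace the lost water daily in all groups alike.

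4. The larvae may differ because the parents are older or rearing is more crowded. Use several clutches, raised at about 50 per dish on the same light cycle.

Start by comparing spring and autumn vehicle traces. If controls now sleep little, caffeine has less room to act. Then have the student and an experienced person each load half a plate from one clutch, with vehicle, old stock and fresh stock. That separates operator from drug. If everything remains noisy, pursue the room and parents, then repeat with half, full and double doses.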